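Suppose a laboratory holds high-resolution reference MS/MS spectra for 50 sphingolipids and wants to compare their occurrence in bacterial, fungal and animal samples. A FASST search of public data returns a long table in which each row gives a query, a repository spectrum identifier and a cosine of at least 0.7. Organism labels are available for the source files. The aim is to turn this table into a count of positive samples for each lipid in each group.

Begin with fragmentation. Related lipids yield the same few strong ions, so much of the evidence separating them lies in their other peaks. An indexed search simplifies spectra and may discard that evidence.

Let P be the sum of intensity products over paired peaks, and let A and B be the sums of squared intensities retained in each spectrum. The simplified cosine is P/√(AB). If the discarded peaks are unpaired and their squared intensities total U and V, the full cosine is P/√((A + U)(B + V)). In this model, restoring peaks can only lower the score, so passing the search does not establish passing on raw data.

The table contains neither U nor V, and both vary by row. It follows that every original spectrum must be retrieved, with unavailable ones set aside. Scale intensities consistently, pair peaks one-to-one within 0.02 Da, and evaluate the full cosine. Initially accept values above 0.7 supported by three or more ions.

The algebra cannot predict how many hits will fail, and it may be most, so record survival per query. Join organism labels last, counting survivors as putative detections.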